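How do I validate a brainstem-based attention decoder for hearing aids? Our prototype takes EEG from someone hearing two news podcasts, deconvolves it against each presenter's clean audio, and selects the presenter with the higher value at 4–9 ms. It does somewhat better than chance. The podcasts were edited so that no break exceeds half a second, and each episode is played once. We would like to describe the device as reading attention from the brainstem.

Your decoder could be reading cortex. Half-second breaks produce large cortical responses when speech stops and resumes, and attention alters them. After deconvolution they form a slow shift spanning zero lag, which can change the 4–9 ms value while wave V stays the same.

To test this, list the silences over 490 ms in both clean tracks. After causal filtering, epoching and drift correction, set the EEG to zero whenever either presenter is in one. Keep the timing unchanged, derive both responses from that single masked recording, and score the decoder again. Note how much you zeroed, because masking can also weaken real responses.

Use recordings in which every episode is target once and distractor once, with order counterbalanced. Otherwise, episode differences can pass for attention, even with the same presenter.

There is little evidence on how large the shift will be, so examine long negative lags with and without masking. Slow separation there points to contamination. A brainstem claim needs a peak difference that survives once the baselines agree.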